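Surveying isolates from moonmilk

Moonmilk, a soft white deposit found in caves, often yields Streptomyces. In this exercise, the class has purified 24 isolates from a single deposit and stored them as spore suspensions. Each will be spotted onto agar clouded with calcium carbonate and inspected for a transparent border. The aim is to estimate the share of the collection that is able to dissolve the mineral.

Pour two batches of minimal agar containing 2 g/l CaCO₃. Omit the customary glucose from the primary batch, and give the second 5 g/l. Incubate all isolates on both, alongside uninoculated plates, at 28°C for four weeks.

Although glucose promotes dissolution on dilute nutrient agar, it can block it on minimal agar, potentially concealing more than half the active isolates. A few others may require sugar. This pattern is not known to hold in every cave, so report both plates separately and treat the share positive on either as a lower bound.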